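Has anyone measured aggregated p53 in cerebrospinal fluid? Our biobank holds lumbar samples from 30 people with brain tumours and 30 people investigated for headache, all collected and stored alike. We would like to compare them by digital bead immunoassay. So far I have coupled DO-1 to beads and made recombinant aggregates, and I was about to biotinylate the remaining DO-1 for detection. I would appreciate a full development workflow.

Biotinylate some PAb240 as well, because the detector is your most consequential choice. A DO-1/DO-1 sandwich rejects monomers but can count normal dimers and tetramers. In plasma, these probably account for its high control readings. PAb240 needs an epitope exposed by unfolding and discriminates much better there. Whether that carries over to spinal fluid is uncertain, so test it as follows.

1. Set aside at least ten tumour and ten headache samples to run on DO-1 beads with each detector, alongside blanks.

2. Borrow the plasma conditions as a starting point. Sonicate 20 µL of sample for five minutes in an ice-water bath and add 80 µL diluent. Incubate with beads at 30°C for 30 minutes, with 0.3 µg/mL detector for ten minutes, and with 150 pM streptavidin-β-galactosidase for ten minutes. Wash after each incubation.

3. Commit to the detector that resolves the two groups with headache samples close to blank, however modest its signal. Recombinant aggregates tend to flatter DO-1, so they must not settle this decision. Then tune concentrations for signal-to-blank ratio and dynamic range.

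4. Use your aggregates as positive controls only, since they vary in size and structure. Make a calibrator by attaching equal amounts of the two PEG-spaced epitope peptides to 15 nm carboxylated silica particles with EDC and sulfo-NHS.

5. Fit a four-parameter logistic curve weighted by 1/y², and express results as particle equivalents. The detection limit is the concentration corresponding to the blank mean plus 2.5 standard deviations.

6. See whether separation holds after normalising to total protein, which tumours can raise in spinal fluid. Examine very high readings for anti-mouse antibody interference.

7. Pull down and image the material at super-resolution with the same pair, looking for clusters larger than denatured monomer gives. This matters because unfolded monomers also bind PAb240.

Finally, validate any threshold independently, and do not infer TP53 mutation or a particular tumour type from a raised level.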